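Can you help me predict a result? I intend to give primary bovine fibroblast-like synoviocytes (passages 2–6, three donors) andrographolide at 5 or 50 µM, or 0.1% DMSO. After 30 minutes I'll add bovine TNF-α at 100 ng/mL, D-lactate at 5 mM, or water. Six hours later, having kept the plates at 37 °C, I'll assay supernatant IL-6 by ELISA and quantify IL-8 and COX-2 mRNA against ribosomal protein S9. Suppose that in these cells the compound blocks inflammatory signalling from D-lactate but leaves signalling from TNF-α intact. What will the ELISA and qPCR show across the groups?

I'll start with what the readouts require. Six hours is enough for inflammatory stimulation to raise IL-8 and COX-2 transcripts and for IL-6 to accumulate in the medium. With andrographolide added first, blocking the D-lactate signal should prevent those rises, while an intact TNF-α pathway should still produce them.

My main question is whether 50 µM andrographolide could kill enough cells to imitate inhibition. It can be cytotoxic at tens of micromolar, but substantial loss usually develops over a day or more, and this exposure lasts only 6.5 hours. To erase a severalfold IL-6 rise, it would have to disable most of the cells early on. Modest cell loss would also largely cancel in qPCR normalised to S9. And general toxicity would lower the TNF-α response too, so it would not produce the selective pattern. I don't expect it to change the result.

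I also wonder whether 100 ng/mL TNF-α is strong enough to conceal partial inhibition, given that andrographolide can inhibit NF-κB. That could limit how firmly I would infer selectivity from real data, but it doesn't alter a prediction that takes TNF-α signalling to be intact.

So I expect the water groups to stay at or near baseline with DMSO or either dose. D-lactate with DMSO should raise secreted IL-6 and both IL-8 and COX-2 mRNA. Andrographolide should bring all three back towards baseline, most completely at 50 µM, with 5 µM giving partial or full suppression depending on its potency. TNF-α should raise all three, probably more strongly than D-lactate does, and they should remain about equally high with DMSO, 5 µM and 50 µM. Absolute levels may vary among donors, but that pattern should hold within each.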